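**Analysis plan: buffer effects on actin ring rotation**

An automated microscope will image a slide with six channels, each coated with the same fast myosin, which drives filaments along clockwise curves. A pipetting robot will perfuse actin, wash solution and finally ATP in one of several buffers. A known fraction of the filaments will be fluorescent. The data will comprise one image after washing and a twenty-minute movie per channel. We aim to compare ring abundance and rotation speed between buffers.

Compare buffers only at matched densities near 15 filaments/µm². Calculate each channel's density from the initial image as fluorescent count ÷ (area × fluorescent fraction), and score rings from ten minutes after ATP.

Heavily loaded channels will be repeated with less actin. Although crowding supplies more collisions, it apparently locks filaments into streams along the perfusion axis, delaying and reducing rings in a way that could mimic a buffer effect. Extended imaging corrects this only partly. Because the target has limited support, a pilot slide will check densities around it.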